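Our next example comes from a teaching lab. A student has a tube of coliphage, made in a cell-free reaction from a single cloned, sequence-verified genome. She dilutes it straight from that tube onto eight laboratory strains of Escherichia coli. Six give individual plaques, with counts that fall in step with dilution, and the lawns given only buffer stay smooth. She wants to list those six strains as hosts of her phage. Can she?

Yes, she can. You would hesitate with a fresh environmental isolate, because even three rounds of plaque purification can leave two phages together, and their combined hosts then look like one broad range. That calls for sequencing and electron microscopy before you credit a single phage.

But look at where her particles came from. They were built from one verified genome, with no environmental sample or living propagation host to supply a companion. She needs no further purity checks, and she should report the six hosts in the usual way.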